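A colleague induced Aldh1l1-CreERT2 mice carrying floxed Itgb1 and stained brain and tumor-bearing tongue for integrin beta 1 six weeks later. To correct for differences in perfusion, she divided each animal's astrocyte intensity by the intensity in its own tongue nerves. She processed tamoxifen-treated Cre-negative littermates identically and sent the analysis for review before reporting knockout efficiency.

The denominator may be knocked down too. Aldh1l1 is present in tongue Schwann cells, and this driver can deplete a floxed protein in tongue nerves. Expect lower Schwann cell integrin in Cre-positive mice, which would make the ratio understate astrocyte loss. Drop the ratio and compare each tissue directly with the littermates, using one background-subtracted mean per animal and outlining nerve glia by S100. Evidence for this reach is limited to one protein, so check these tongues with Aldh1l1/S100 co-staining and, ideally, a Cre reporter.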